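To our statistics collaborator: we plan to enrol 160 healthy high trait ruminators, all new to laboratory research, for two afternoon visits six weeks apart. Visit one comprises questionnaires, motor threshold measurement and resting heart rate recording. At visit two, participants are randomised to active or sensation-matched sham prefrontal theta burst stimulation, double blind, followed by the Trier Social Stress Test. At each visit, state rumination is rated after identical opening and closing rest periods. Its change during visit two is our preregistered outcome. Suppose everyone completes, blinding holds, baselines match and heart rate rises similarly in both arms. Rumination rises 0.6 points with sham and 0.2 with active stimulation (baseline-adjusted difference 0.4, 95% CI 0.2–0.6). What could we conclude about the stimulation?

The arms differ by 0.4 points on the preregistered outcome, with an interval comfortably excluding zero. With randomisation, complete follow-up and intact blinding, I can attribute that difference to the assigned stimulation. What takes more thought is which process it changed.

A rumination rating records how people describe their thinking during the preceding rest. Expectations or scalp discomfort could move it, but the matched sham and successful blinding make those unlikely explanations. Regression to the mean should affect both arms equally. Similar heart rate rises argue against one arm receiving a weaker stressor, although they do not establish identical feelings about it.

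I am tempted to call the change score stress reactivity, yet it collects everything that happens between the two ratings. That includes the stress test, sitting quietly, fatigue and any direct effect of stimulation on ordinary repetitive thought. If stimulation lowered rumination by 0.4 regardless of circumstances, and the stressor added 0.6 in everyone, I would see exactly these numbers. I would also see them if stimulation left resting thought alone and blunted the response to stress. High trait ruminators probably have enough resting rumination for the first account to be credible.

Could visit one separate them? It has the same rest periods and no stress test, but nobody receives theta burst stimulation, so it cannot show what that does without stress. It is also these volunteers' first laboratory experience and includes motor threshold testing, which makes it a doubtful neutral reference. Subtracting it would not resolve the ambiguity.

I would conclude that active stimulation reduced the rise in self-reported rumination across a session containing social stress by about 0.4 points, plausibly 0.2 to 0.6, relative to sham in this population. My one precaution is to state that specificity to stress was not tested. I am confident in the causal effect, but would not claim that it demonstrates greater stress resilience.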